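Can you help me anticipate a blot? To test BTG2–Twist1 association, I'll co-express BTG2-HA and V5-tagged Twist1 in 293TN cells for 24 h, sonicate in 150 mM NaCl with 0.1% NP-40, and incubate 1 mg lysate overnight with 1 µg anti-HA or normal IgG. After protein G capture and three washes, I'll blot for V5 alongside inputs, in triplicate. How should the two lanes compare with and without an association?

The tags could in principle contribute binding, but HA and V5 are short peptides with no established affinity for each other, and anti-HA should not recognize V5. A false result would require binding strong enough to survive three washes, which is unlikely.

Sonication releases proteins but also disperses chromatin, and the mild buffer leaves Twist1 able to bind DNA or stick to beads. General stickiness would appear in the IgG lane too. Selective DNA bridging would require BTG2 to bind the same fragments, a lesser concern because it is not a conventional DNA-binding protein. Nuclease treatment would check this.

The capture antibody also elutes, releasing light chain near 25 kDa, close to tagged Twist1. This matters only if the detection reagent recognizes it, in which case a band would be expected in both lanes. Directly conjugated anti-V5 avoids the overlap.

With an association, the anti-HA lane should show a clear V5 band aligned with input Twist1, at roughly 25–30 kDa, while the IgG lane is blank or much fainter. Without one, both lanes should be blank or similarly faint despite a positive input, provided BTG2-HA was captured. Enrichment supports a shared complex under overexpression, though not necessarily direct contact.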